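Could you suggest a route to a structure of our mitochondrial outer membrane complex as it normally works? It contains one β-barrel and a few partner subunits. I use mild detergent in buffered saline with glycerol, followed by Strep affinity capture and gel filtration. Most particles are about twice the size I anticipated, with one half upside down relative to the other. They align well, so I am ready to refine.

Refining now could pass off a shape imposed by artificial pairing as the working conformation. Discarding those particles wastes protein, so suppress the contact as the complex leaves the membrane.

Include 200 mM arginine from solubilization until affinity elution is complete, then gel-filter without it. Use blue-native PAGE against your usual preparation to see whether single copies are enriched, even after concentrating. Support for this comes from one fungal SAM complex. Should yours respond poorly, find additives that delay thermal unfolding or aggregation, introduce them at extraction, and repeat the gel.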